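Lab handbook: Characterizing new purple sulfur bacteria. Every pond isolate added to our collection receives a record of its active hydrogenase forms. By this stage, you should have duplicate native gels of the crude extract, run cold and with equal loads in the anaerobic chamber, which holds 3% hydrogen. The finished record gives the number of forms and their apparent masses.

Most people would try an open staining tray, but dilute hydrogen can conceal even abundant complexes.

1. Seal one gel in anoxic buffer with 1 mM benzyl viologen inside the chamber, because oxygen bleaches the stain.
2. Flush with 100% H2 at a safely vented station and keep it under that gas, supplying about thirtyfold more substrate.
3. Photograph the closed vessel until bands stop appearing, so that slow forms enter the record.
4. Stain the duplicate equally long in chamber gas, for comparison only, because this effect is little tested across enzymes.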